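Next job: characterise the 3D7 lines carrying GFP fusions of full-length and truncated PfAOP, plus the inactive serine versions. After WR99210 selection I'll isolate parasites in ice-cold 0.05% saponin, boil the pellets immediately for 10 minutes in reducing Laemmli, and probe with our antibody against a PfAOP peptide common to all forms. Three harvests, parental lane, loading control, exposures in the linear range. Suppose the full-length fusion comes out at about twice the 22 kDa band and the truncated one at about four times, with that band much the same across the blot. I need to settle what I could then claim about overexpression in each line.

Your fusions should run near 50 kDa, well clear of endogenous PfAOP, and each carries one copy of the same denatured epitope, so signal should roughly track molecule number. Transfer could differ between 22 and 50 kDa, but it would need to favour the fusions twofold and fourfold to bring them down to parity, and even then total PfAOP would be raised. A backing membrane would reveal substantial loss of the small protein.

Leakage during isolation is also unlikely to matter. Cold 0.05% saponin opens the red cell and vacuole while largely sparing the parasite membrane, and immediate boiling leaves little time for proteolysis. The steady 22 kDa band, matching the parental lane, argues against variable loss, compensation or much cleavage of the fusions to native size.

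You could claim that the full-length and truncated fusions are present at roughly two and four times the endogenous level, giving about threefold and fivefold total PfAOP. These are whole-parasite population averages, so they do not give the increase in individual cells or within the apicoplast or cytosol. Nor do they measure activity. Quote each serine line from its own lane, as overexpressing inactive protein alongside a normal amount of native enzyme.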